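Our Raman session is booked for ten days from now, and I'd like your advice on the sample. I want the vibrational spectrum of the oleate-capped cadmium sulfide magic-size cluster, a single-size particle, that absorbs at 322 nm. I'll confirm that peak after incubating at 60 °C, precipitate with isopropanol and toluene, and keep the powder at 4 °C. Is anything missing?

Add absorption scans of freshly redispersed powder after purification, after the ten days and after Raman, and compare each with your original. In these clusters, that purification sometimes yields ordinary quantum dots, and temperature alone interconverts the 322 and 311 nm isomers, even in powder. Laboratories disagree in their results, so rehearse with your own material. Should absorption appear beyond both peaks, try faster drying or a phenylacetic acid synthesis, and rescan. Should 311 nm grow, try shorter storage and retest. Keep Raman data only from powder that still matches.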